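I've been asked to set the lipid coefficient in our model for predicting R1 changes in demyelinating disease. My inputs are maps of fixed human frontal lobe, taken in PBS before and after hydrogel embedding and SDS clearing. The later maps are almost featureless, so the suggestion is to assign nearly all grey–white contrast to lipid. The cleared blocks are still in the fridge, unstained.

I need their volumes first. Clearing can roughly triple them, diluting the nonlipid material, and my coefficient would absorb that dilution and exaggerate every predicted lesion. I'll soak the blocks in 47.5% 2,2′-thiodiethanol until size and rates settle, confirm near-baseline volumes, and rescan beside a vial of the solution. Then I'll compute 1 − C(after)/C(baseline) in both media, with C being white-minus-grey R1. Some contrast may return, though evidence is slim and the solvent itself affects relaxation. I'll run the model with both values, treating neither as purely lipid.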